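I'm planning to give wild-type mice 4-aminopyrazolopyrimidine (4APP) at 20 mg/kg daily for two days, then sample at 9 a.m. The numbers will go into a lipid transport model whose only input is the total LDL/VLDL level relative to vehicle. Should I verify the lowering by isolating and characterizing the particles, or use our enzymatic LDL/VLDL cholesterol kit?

With the kit, one bulk number would vouch for the depletion. That can mislead when the quantity of interest is a modified subset, whose share may grow as the whole shrinks. After 4APP, halved LDL can be almost twice as oxidized per unit, so someone studying oxidized LDL could have removed essentially none of it.

That mistake, though, requires a claim about the subset. Your model takes only the total lipoprotein level, for which cholesterol is a suitable measure. Characterizing isolated particles would spend plasma on information that the model cannot use.

Go with the kit. Run treated and vehicle samples together, and enter the treated value as a fraction of the vehicle mean.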